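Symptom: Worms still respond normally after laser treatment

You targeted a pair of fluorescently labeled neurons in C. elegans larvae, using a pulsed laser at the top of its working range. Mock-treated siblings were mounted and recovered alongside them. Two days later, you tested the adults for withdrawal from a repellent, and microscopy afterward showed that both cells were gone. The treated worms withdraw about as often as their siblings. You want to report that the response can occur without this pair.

Compare the worms with confirmed cell loss directly against their mock-treated siblings, and interpret the difference in the usual way. You do not need to repeat the experiment at lower laser powers.

A negative result at maximum light is a concern when an opsin controls a living neuron during behavior. There, different intensities can push the cell and its circuit into different states, and a phenotype present in dim light may be missing in bright light. Such experiments need several doses, each with matched controls. Your laser was used two days before testing, and the cells are gone. A weaker beam would have either removed the same cells or left the ablation incomplete.

Complete the analysis as follows.

1. Match each behavioral record to its microscopy record. Apply your usual exclusions for damage to neighboring cells without looking at the behavioral scores.
2. Check that the mock-treated worms respond normally to the repellent and that both groups can crawl forward and backward.
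3. For each worm, divide the number of withdrawals by the number of presentations. Treat the worm as the replicate, since repeated responses from one animal are not independent.
4. Subtract the mock-treated mean from the ablated mean and calculate a 95 percent confidence interval. Account for testing day if the work spanned several days.
5. Compare that interval with the smallest deficit you would consider biologically meaningful. If the interval includes such a deficit, collect more animals using the same procedure.

If the interval excludes it, report that withdrawal from this repellent is preserved after larval ablation of the pair. State the repellent concentration and the recovery time. As with any ablation, other cells may provide redundancy or compensate during recovery, but that is compatible with your claim that the response can occur without these neurons.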